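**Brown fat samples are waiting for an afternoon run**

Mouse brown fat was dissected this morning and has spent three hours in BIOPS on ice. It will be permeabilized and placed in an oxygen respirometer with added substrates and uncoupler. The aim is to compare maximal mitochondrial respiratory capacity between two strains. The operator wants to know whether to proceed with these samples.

Proceed as planned. Cold storage is a problem when the endpoint is basal heat from intact explants, which can fall by about half in brown fat. Those explants should wait in supplemented DMEM at 37 °C, for no longer than six hours.

Here the tissue will be permeabilized, and the operator supplies the fuel and drives respiration directly. The intact cell's resting activity is not being measured, and cold BIOPS is standard for this purpose.

1. Leave the samples on ice until needed, and alternate strains across runs.
2. Calibrate the oxygen sensors and determine instrumental background.
3. Rinse, blot and weigh the tissue, then permeabilize it according to your established protocol.
4. Add substrates in respiration medium, and titrate uncoupler until oxygen consumption stops rising. Keep oxygen from becoming limiting.
5. Check outer membrane integrity with cytochrome c.
6. Inhibit the respiratory chain and subtract the residual oxygen consumption from the maximum.

Divide by tissue mass and compare strains using one value per mouse. Report the outcome as mitochondrial respiratory capacity.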